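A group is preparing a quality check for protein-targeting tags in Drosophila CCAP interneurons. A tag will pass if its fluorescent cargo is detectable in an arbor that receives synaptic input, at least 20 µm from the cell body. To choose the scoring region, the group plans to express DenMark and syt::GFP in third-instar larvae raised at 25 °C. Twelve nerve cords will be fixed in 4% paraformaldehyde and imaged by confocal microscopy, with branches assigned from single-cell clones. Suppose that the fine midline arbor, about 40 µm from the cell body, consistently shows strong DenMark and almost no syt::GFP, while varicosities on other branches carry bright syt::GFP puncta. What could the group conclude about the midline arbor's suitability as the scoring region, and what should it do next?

Strong DenMark with little syt::GFP is the expected signature of a dendrite. DenMark reports somatodendritic membrane identity rather than synapses themselves, however, so the issue is whether anything about these cells breaks the link between that identity and synaptic input.

Overexpressed DenMark can spread into axons, but an ordinary axon terminal should also accumulate syt::GFP, and the midline arbor consistently does not. Poor expression, failed transport or fixation damage cannot readily explain that absence, because other branches in the same preparations carry bright puncta. The arbor could have been confused with processes from a neighboring or contralateral CCAP neuron, but single-cell clones settle its ownership.

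CCAP neurons are peptidergic, and a synaptic vesicle marker need not reveal every site of peptide release. Insect neurites also often mix inputs and outputs. Both points would weaken a claim that the arbor is exclusively postsynaptic, but the quality check requires only that it receive input, so some output would not disqualify it. A purely secretory arbor is also a poor fit to fine, DenMark-rich branches when the varicosities lie elsewhere.

An immature arbor might acquire dendritic markers before synapses, but CCAP interneurons in the larval cord arise in the embryo and are differentiated well before the third instar. Finally, at about 40 µm from the cell body, the arbor comfortably clears the 20 µm minimum, and confocal sectioning should separate its signal from somatic fluorescence. Cargo might travel that far by diffusion, but the stated criterion is detectability, not selective targeting.

The group could therefore conclude with high confidence that the midline arbor is a dendritic region suitable for scoring, with synaptic input being a well-supported inference from its markers and shape. It should adopt that arbor and proceed to testing the tags.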